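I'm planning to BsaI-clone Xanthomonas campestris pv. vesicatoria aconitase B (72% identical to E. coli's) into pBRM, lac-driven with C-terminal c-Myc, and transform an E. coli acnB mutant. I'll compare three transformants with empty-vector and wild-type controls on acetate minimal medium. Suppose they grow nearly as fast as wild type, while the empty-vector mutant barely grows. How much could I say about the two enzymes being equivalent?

It helps to compare the aconitase activity needed with what your plasmid supplies. Growth on acetate takes very roughly a few hundred thousand turnovers per cell per second, or about ten thousand enzymes working at tens per second. A multicopy lac construct without glucose repression could plausibly supply ten thousand to a hundred thousand. Native AcnB is itself abundant, so a nearly inactive enzyme is unlikely to rescue, but growth plateaus once aconitase stops limiting it. A severalfold poorer enzyme could therefore look normal.

The mutant also retains AcnA, but your barely growing empty-vector control shows that this cannot carry the flux by itself.

You could say that tagged Xanthomonas AcnB functionally substitutes for E. coli AcnB during growth on acetate. That is good evidence that it folds, acquires its iron–sulfur cluster and works as an aconitase in this host. It would not establish equal kinetics, cluster stability or RNA-binding regulatory functions. For a closer comparison, express both identically tagged genes at near-native levels, check amounts by anti-Myc blot, and compare growth and aconitase activity per amount of enzyme, protecting the extracts from oxygen.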